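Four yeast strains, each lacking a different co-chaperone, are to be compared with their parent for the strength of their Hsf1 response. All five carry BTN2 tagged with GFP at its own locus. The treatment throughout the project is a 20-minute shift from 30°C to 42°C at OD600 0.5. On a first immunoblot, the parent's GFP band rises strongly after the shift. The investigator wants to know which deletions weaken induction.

**Question 1. What is the usual approach, and where can it fail?**

One normally validates a reporter with heat, screens with it, and confirms with another. This can fail when the work extends to other stresses. Btn2-GFP and Hsp26-GFP can reveal glucose starvation while scarcely responding to peroxide, and synthetic HSE-lacZ can show the converse. Requiring both types to agree could therefore throw away both responses. Such projects need both types, each qualified for each stress. Support for this pattern is limited and reports conflict, so check it by piloting every pairing in your own wild type.

**Question 2. Does that weakness affect this comparison?**

It does not. The only stress is heat, the cells are exponential, and Btn2-GFP already responds in the parent under those conditions. Any of the three reporters should suffice here, so the investigator can proceed with the existing strains.

**Question 3. How should the comparison be carried out?**

First, grow independent cultures of all five strains at 30°C to the planned density. Staying within OD600 0.2-0.8 matters because heat induction fades in denser cultures.

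Second, split each culture, placing half at 42°C for 20 minutes and handling the other half identically at 30°C.

Third, immunoblot for GFP and actin, keeping the bands within the linear range.

Fourth, calculate fold induction as heated GFP/actin divided by unheated GFP/actin, and compare each mutant with the parent. Inspect the unheated values too, because a raised baseline can shrink the ratio.

Fifth, if a mutant stays flat, show that its reporter still functions, using another stress that induces it in the parent.

Finally, before attributing the response to Hsf1, mutate the heat shock elements in the BTN2 promoter and check that induction falls, since native promoters also receive input from other factors.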